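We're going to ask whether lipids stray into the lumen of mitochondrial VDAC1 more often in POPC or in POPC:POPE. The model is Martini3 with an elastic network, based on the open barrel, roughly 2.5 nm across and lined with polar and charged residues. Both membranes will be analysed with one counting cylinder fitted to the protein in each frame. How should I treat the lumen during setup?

Protein drift often corrupts such counts, but your cylinder moves with the barrel.

Stiffening a channel while measuring its contents does raise another question, which is whether the model will retain water that the real pore would lose. That can occur with calcium-free BK channels, possibly because the network stops hydrophobic side chains from turning inward, and it alters both lipid entry and its dependence on the membrane.

Dewetting, however, needs a narrow space with water-repelling walls. Your lumen is wide and polar, so there is no drying transition for the network to suppress.

Fill it with water and ions in the ordinary solvation step. Remove any lipids that the builder places inside the barrel, minimise, and equilibrate both membranes identically. Then run independent replicas and compare their headgroup and tail counts directly.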